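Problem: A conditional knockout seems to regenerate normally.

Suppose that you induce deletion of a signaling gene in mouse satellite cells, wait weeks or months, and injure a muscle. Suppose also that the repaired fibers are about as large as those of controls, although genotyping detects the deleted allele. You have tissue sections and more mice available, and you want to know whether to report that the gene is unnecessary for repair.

Establish first whether the protein was absent. Waiting does not ensure this, as CaMKII can be detectable in quiescent satellite cells three months after tamoxifen. Such a signal could reflect a durable protein, cells whose gene was never excised, or stray cells in the preparation, and a band alone favors none of them. Likewise, normal repair could mean that leftover protein did the work, or that division thinned it out in time and the gene matters little.

The deciding check uses both legs of the same knockouts, one uninjured and one regenerated once. Sort their satellite cells and measure recombination and protein beside control samples. Do not expand the cells, since culture itself could reduce the signal.

If recombination or purity is poor, improve it and measure again. If the uninjured cells have no protein and your question does not require its loss from fibers, your single injury was appropriate. If protein survives efficient recombination and decreases only after regeneration, try a preparatory injury first, adapting these steps to your animals.

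1. Inject tamoxifen intraperitoneally each day for six days from four weeks of age, and continue weekly up to twelve weeks.
2. Injure the gastrocnemius at twelve weeks with 10 µM cardiotoxin, placing 3 µl in each of ten sites.
3. Leave eight weeks for repair. Use a separate cohort to confirm protein loss on a western blot of satellite cells, and to look for existing deficits in fiber size and Pax7-positive cell number.
4. Repeat the injury in the same muscle of the other mice, and quantify fiber cross-sectional area on day 14.

Run a single-injury arm in parallel, and give Cre-negative floxed littermates and Cre-only controls identical treatment. For scale, young female CaMKIIδ/γ knockouts end up with roughly 10–15% less fiber area after reinjury, though your target needs its own estimate. Both fibers and satellite cells contain knockout nuclei at that point, so a deficit could originate in either.

Withhold the claim that the gene is unnecessary until you have measured a repair that began without its protein.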